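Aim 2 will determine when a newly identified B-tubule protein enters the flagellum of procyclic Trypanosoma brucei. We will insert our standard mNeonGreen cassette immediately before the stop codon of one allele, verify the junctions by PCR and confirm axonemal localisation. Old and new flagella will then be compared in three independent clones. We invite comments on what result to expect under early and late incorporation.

The aim treats a tagged copy as keeping the same hours as the original. Working at the native locus makes that feel safe, but an insertion can still remove regulatory information or change what the product touches. When those things determine timing, rival hypotheses may yield the same picture.

Your insertion puts a fluorescent protein on the C-terminus and separates the coding sequence from its 3′ untranslated region (UTR). Under early incorporation, expect equal brightness per unit length. Under late incorporation, you may see a brighter old flagellum, but you may also see equal brightness, which you would misread as early entry. All three clones would share the problem.

Please state that C-terminal tagging can conceal a late protein's enrichment in the old flagellum even when it passes your localisation check. This rests on qualitative evidence from two related proteins, and both UTR replacement and disturbed interactions remain only possible causes. Then add an N-terminal mNeonGreen line that retains the native 3′ UTR, and plot new-to-old ratios against new flagellum length for each construct. Values near one in both would favour early entry. Low values in the N-terminal line alone would point to late entry masked by the other tag. For that outcome, budget for an antibody, so that wild-type cells can decide between them.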